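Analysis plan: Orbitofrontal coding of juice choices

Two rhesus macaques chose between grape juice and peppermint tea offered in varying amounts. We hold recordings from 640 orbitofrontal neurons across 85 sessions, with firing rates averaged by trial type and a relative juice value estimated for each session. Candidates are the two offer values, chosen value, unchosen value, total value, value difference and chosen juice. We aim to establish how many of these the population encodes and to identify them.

We will determine the number of variables by regression and use cluster matching to assess their identity. Variables will enter while each explains at least another 5% of responses.

We separate these decisions because maximising adjusted mutual information (AMI) tends to undercount. Correlated values and shifting preferences probably fuse clusters, while chance correction penalises additions. A peak near two would be compatible with roughly four encoded variables. That expectation has limited support, so we will measure recovery in simulations matching our correlations, noise and session variability.

Pools will share trial types and similar relative values. Responses and candidates will be centred and scaled to unit length, and responses mirrored. After testing for clustering against category-free data, we will compare spherical k-means partitions U (three to twelve clusters, since two may reflect mirroring) with nearest-signed-variable partitions V for every subset:

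AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

Here MI denotes mutual information, E[MI] its chance expectation and H entropy. We will report the size-weighted grid, jackknife stability, and each size's best subset, with the regression count as primary.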